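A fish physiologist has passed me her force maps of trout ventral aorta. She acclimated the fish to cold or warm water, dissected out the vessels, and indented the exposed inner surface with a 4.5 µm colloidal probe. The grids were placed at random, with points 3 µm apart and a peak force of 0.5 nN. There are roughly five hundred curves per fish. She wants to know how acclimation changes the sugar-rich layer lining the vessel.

A quick average could tell her that one group has a thinner layer on stiffer cells when it really has more bare surface. Dissected endothelium tends to be patchy, and an uncovered cell that stiffens with depth still fits as a short brush. Medians won't rescue me. I have to decide what each curve touched before believing its length.

1. I'll retain curves with no modulus plateau, since they may be the bare sites.

2. I'll fit F = (16/9)E√R δ^(3/2) both near contact and near peak force, where R is probe radius and δ is indentation, to get shallow and deep moduli.

3. From the deep fit's contact position Z₀, I'll compute separation h = Z₀ − Z + d + δ, with deflection d and piezo position Z increasing toward the tissue. Fitting F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 gives a tentative length L and grafting density N.

4. The decisive step is a two-component Gaussian mixture on log deep modulus and log L. I'll keep the best of many random starts and put each curve in its most probable component. Long and soft means covered, while short and stiff means bare.

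5. Covered sites will contribute L, N and the deep modulus. Bare sites will contribute their shallow modulus, and I'll throw away their L and N.

6. For every fish, she'll get the covered fraction separately from covered-site length, along with each class's modulus. Lengths and moduli will be averaged logarithmically. Multiplying the fraction by the covered sites' mean NL gives effective coverage.

The method rests on limited mouse work, and the mixture returns two groups regardless. I'll look for distinct clouds and contiguous patches, and treat covered-site shallow moduli of 0.1–0.5 kPa as only a rough guide in trout. I'll also tell her that "bare" means no mechanically detectable brush.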